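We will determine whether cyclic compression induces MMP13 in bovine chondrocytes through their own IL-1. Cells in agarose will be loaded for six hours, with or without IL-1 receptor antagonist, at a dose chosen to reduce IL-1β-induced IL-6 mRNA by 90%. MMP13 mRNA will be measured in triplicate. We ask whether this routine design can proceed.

The design tolerates residual activity without asking how much the endpoint needs. Where a little is enough, substantial inhibition is invisible. Platelets with mildly inhibited myosin pull much more weakly yet look normal, probably because building their shape takes little motor activity.

IL-6 could be behaving like force and MMP13 like shape, making IL-1 appear dispensable. I don't know that it is so in chondrocytes, but a pilot would tell.

Targets of a single receptor can plateau at very different ligand concentrations, so 90% suppression of IL-6 may leave MMP13 untouched. Obtain IL-1β dose-response curves for both at six hours. Select a nontoxic antagonist dose that nearly abolishes MMP13 induction by a fully inducing challenge covering plausible endogenous levels. Include that control in every run, and report negatives without it as inconclusive.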